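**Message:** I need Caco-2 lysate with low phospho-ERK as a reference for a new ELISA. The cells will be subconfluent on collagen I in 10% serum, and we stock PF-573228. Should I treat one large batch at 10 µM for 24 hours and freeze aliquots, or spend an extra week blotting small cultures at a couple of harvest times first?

**Reply:** The first route defines a standard by what a treatment ought to do to something downstream. Signals with many regulators can respond to an upstream block by increasing, so the label may be backwards. Your "low" lysate could contain more phospho-ERK than untreated cells, and you might reject a perfectly good ELISA.

With your culture conditions, this FAK inhibitor can raise phospho-ERK within an hour and nearly double it over a day, even though FAK phosphorylation and motility go down. Reports from other systems are mixed, so your own cells must decide.

Take the extra week. Blot phospho-ERK, FAK-pY397 and both totals at 1 and 24 hours against matched vehicle. Include 10 µM PD98059, a MEK inhibitor, which should roughly halve phospho-ERK at one hour but can overshoot by 24. Scale up only a condition that you have seen lower the signal.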